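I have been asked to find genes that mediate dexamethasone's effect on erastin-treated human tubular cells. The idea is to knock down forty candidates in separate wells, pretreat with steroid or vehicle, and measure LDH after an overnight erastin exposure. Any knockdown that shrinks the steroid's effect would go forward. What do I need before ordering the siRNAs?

I first need to know which effect I am trying to shrink. There is a human proximal tubular line in which dexamethasone increases erastin killing relative to vehicle at 16 h and decreases it at 24 h. If ours behaves that way, an overnight screen would look for mediators of sensitization and could miss those of protection entirely. I cannot assume the early gap just keeps growing.

So I will pilot 16 h of 1 µM dexamethasone or vehicle, then 5 µM erastin for 16 h and 24 h, in three independent platings. LDH will be expressed as a percentage of the lysed total. I need erastin-free wells, plus separate rescues with 1 µM ferrostatin-1 and 50 µM deferoxamine. Should the sign hold, I will add an earlier reading if I see only protection, or a later one otherwise.

Late protection in that line depends on the glucocorticoid receptor, which makes its knockdown a useful control. I will order enough siRNA for early and late plates and rank the genes separately at each time.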